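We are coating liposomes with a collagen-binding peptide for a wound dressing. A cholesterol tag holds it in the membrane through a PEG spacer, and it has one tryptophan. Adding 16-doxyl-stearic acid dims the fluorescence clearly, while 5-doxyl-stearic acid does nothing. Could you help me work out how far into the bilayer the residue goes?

Test water exposure first by titrating acrylamide (Q) with and without liposomes. Fit unquenched over quenched intensity to 1 + Ksv[Q]. Burial should cut Ksv sharply and usually shifts emission toward the blue, so compare spectra too.

Your doxyl pattern gives no depth. Surface tryptophans can produce it, probably because the 16-doxyl group snorkels up to the interface.

Since free peptide also looks exposed, confirm binding separately using the excitation shift of di-8-ANEPPS in the liposomes. If bound peptide keeps most of its Ksv and emits near 350 nm, place the residue at the surface.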